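## When a knockout never grows out

In Plasmodium falciparum asexual blood stages, targeted gene disruption by selection-linked integration (SLI-TGD) can fail for dispensable genes, even after repeated 60-day selections. Among putative phospholipases in strain 3D7, it fails for very roughly one dispensable gene in six, and most genes that resist it prove dispensable when knocked out by other methods. Reading failure as essentiality then overcounts essential genes.

## Why missing integrants mislead

When few genes in a set are essential, dispensable genes can account for most failures, because even a modest failure rate acts on a much larger pool.

One possible explanation for these failures is a construct or locus problem that recurs in every dish. Another is a real fitness cost that emerges under drug selection or prolonged culture. Conditional knockouts differ in construct, lesion and follow-up time, and sometimes in parasite line and oxygen level. The method is therefore a likely reason for conflicting results, but not an established one. Running both side by side in the same line and conditions will settle that.

## Resolving a refractory gene

Record each failure as "undetermined (no integrants recovered)". Look for an existing verified knockout, keeping transposon-screen predictions and knockdowns as separate evidence, since both can disagree with knockouts.

Otherwise, excise the functional region with DiCre. With stably expressed DiCre, treat synchronous rings with 100 nM rapamycin for 3 hours against a DMSO control. With episomal DiCre, keep them in 250 nM rapalog, renewed daily, against an untreated control. Confirm excision by PCR and protein loss where detectable, then follow growth for four cycles.

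To check the failure itself, transfect a redesigned construct that truncates before the catalytic region, alongside the original and a known dispensable target. If the redesign works and the original fails, suspect the construct. If the control fails, suspect the procedure. If only the control works, the gene stays undetermined.

## Beyond blood-stage phospholipases

Don't assume that the failure rate carries over to other families, strains or media. Estimate your own from known dispensable targets. Any verdict applies only to asexual growth under your culture conditions.

## What SLI-TGD can still decide

SLI-TGD alone shows dispensability when parasites grow with the protein truncated before its functional region and no wild-type locus remaining. Its failures also make a useful shortlist, since they can include truly essential genes.

Call a gene essential only when verified inactivation stops proliferation, ideally in independent clones or by a second method. Call it dispensable when a verified knockout keeps growing. Until then, report it as undetermined.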